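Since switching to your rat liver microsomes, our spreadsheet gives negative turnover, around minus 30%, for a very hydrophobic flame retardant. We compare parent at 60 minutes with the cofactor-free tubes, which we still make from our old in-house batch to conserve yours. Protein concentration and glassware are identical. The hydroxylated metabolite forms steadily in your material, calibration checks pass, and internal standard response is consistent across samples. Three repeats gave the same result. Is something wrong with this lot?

The lot is probably fine, since steady metabolite formation shows it is active. The likeliest problem is that your cofactor-free tubes contain different microsomes. Non-metabolic loss of a very hydrophobic compound can differ substantially between preparations, even with identical protein concentration and glassware. The reason is uncertain, but they may differ in the lipid that keeps the compound in suspension and off the glass. If your old batch holds less, you recover less parent from the controls, and turnover comes out negative. An internal standard added at or after the quench would miss that loss.

To check, run both batches side by side, with and without NADPH, at zero and 60 minutes in triplicate, using one dosing solution and including a microsome-free blank. If I'm right, the cofactor-free tubes will give more parent with our material than with yours, and turnover will become zero or positive when calculated within each batch as 100 × (parent without NADPH − parent with NADPH) / starting parent. Assay a solvent rinse of the emptied tubes too, as extra parent on the old batch's glass would confirm adsorption.

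From then on, make controls from the same lot as the incubations. You can conserve material by reducing all the volumes to 100 µL. Add the compound directly to the microsomal suspension, use a separate tube for each time point, and extract the whole incubation in that tube. Three or four volumes of acetonitrile is a reasonable start, with a hexane or MTBE extraction if recovery remains below about 85% of a solvent standard.

If the old batch loses parent over time even with whole-tube extraction, it may have cofactor-independent activity, particularly if your compound is an ester. A heat-inactivated control will test that. If matched controls still give negative values beyond replicate scatter, check that the dose is fully dissolved, and try a lower concentration.

The existing runs can't reliably be corrected for parent loss, but their metabolite data, quantified against an authentic standard, give a lower bound on turnover. Product formation will be the better measure if true turnover is below about 15% or background loss rivals it. Should the problem persist, send us the lot number and raw peak areas.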